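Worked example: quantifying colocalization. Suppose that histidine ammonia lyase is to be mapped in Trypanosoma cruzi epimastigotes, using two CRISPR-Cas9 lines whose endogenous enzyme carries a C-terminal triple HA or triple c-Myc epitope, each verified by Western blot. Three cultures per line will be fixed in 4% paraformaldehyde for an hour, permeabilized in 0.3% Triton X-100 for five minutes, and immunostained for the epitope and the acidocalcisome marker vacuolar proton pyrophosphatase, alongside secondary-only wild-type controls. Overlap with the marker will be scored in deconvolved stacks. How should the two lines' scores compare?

Both lines express the same enzyme from its own locus, with a small tag at the same position, and both are scored against the same marker. A difference would therefore have to arise from the tags or their detection.

A C-terminal tag could disturb a targeting signal, which a Western blot would not reveal. To separate the scores, however, one tag would have to disturb it much more than the other. Both are short, acidic peptides, so this is unlikely. A shared effect would leave the scores alike, and excluding it would require a separate check, such as an antibody against the native enzyme.

The two epitope antibodies could also differ in brightness or off-target binding, which secondary-only controls do not test. Modest brightness differences barely affect a correlation-based score, so one signal would have to approach background to open a large gap. Triple tags are normally well detected after paraformaldehyde and Triton, and wild-type cells stained with each primary would expose any troublesome background.

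The two lines should give similar overlap scores, within culture variation and small staining differences. If the enzyme resides in acidocalcisomes, both should show substantial, though imperfect, punctate overlap with the pyrophosphatase.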